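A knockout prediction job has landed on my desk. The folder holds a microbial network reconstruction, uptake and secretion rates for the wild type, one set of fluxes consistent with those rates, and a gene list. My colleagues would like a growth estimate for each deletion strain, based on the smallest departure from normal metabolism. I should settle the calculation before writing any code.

What should "smallest" mean? Adding up flux deviations is tempting, but whoever wrote each reaction chose its scale freely. Had they doubled its coefficients, its flux would be half as large. Squaring deviations doesn't rescue me. I don't want viability to hinge on that choice.

Turnover avoids it, because the doubling and halving cancel. I'll separate reversible steps into nonnegative halves, reference included, and sum coefficient times flux over the reactions producing each intracellular metabolite, cofactors too. Then I'll minimize the total absolute gap between mutant and wild-type turnovers, respecting mass balance, bounds and the knockout. Among tied solutions, I'll take the least summed absolute relative flux change, leaving out reactions idle in the reference. Biomass flux is my estimate.

Before sending anything, I must see that a consistently rescaled model agrees, that opposing fluxes aren't inflating production, and how far growth can vary at the optimum. Exchange measurements leave my reference uncertain, so I'll try alternatives and flag unstable calls. The approach has had little experimental testing, so I'll also compare against any known phenotypes.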